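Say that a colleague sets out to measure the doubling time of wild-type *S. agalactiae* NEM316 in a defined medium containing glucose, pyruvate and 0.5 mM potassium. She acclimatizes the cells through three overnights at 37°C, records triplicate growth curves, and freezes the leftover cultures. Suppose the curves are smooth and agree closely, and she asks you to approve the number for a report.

She should sequence *fabT* from those leftover cultures before calling the number a wild-type doubling time. This medium selects NEM316 mutants of the FabT fatty acid synthesis repressor within three cultures. They can appear to grow normally, so tidy curves cannot identify what she measured. Whether they shift the doubling time is unknown.

She needs Sanger reads from each whole population, since one colony may miss part of a mixture. Two peaks at one position, or a read that becomes overlapped, would reveal mixed genotypes. To locate their source, she should also read the stock and triplicate first and third passages in defined medium and Todd Hewitt.

Mutants in the stock or broth mean starting over from a verified colony. If they are limited to defined medium, her first attempt should be to preculture in Todd Hewitt, save a reference pellet, wash twice, and enter defined medium only at the assay, sequencing again at its end. If all the reads are clean, approve the number with the preculture history stated.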